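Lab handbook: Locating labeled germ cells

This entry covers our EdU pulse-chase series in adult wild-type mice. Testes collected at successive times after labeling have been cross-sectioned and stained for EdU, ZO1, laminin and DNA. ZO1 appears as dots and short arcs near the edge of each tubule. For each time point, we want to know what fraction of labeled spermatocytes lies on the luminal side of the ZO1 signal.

Score the existing sections. Sections mislead when the question is whether the Sertoli junctional mesh is continuous, because an edge-on cut can give dots and arcs whether it is whole or broken. That question needs confocal surface views of whole tubules. Here we are asking about position between wall and lumen, which a cross-section displays directly.

1. Code the slides so that knowing the chase time cannot influence your calls.
2. Choose nearly round tubule profiles, because oblique cuts distort radial position.
3. Record each tubule's stage, because spermatocytes cross the junctional layer during a particular part of the cycle.
4. Find the laminin outline and the ZO1 signal beside each labeled spermatocyte, since the height of the junctions varies locally.
5. Call the cell basal, adluminal or unresolved. The third category prevents guessing when ZO1 lies on both sides or none is nearby.
6. Divide adluminal cells by all resolved cells for each mouse, since the animal is the replicate. Report the unresolved count too.

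Write up the result as germ cell position over time.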